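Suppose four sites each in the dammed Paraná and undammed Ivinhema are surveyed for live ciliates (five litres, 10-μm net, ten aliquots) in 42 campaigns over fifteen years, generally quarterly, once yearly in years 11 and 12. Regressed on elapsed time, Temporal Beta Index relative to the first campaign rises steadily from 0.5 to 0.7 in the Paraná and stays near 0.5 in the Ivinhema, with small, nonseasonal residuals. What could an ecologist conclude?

Temporal beta diversity methods grew up around communities such as trees and fish, where a survey represents a fairly persistent assemblage. Ciliates turn over within days, and netting and subsampling miss small or rare species, so even an unchanged community will look different between visits. This would defeat the index if dissimilarity already sat near its ceiling, or if fluctuations swamped the trend. Here, a background near 0.5 leaves room for change, and residuals are small and nonseasonal. An unusual first campaign could raise the whole series, but would hardly produce a steady climb.

Sparse sampling in years 11 and 12 could distort the slopes if those campaigns were aberrant or were treated as evenly spaced. However, the regression uses elapsed time, later campaigns anchor the fit, and the small residuals exclude strong outliers. The gap costs a little precision and could conceal a brief excursion, but cannot plausibly create a 0.2 rise or hide a comparable one.

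An ecologist could conclude that the sampled Paraná community has moved progressively away from its initial composition, while the Ivinhema shows no sustained departure beyond background turnover and sampling variation. This is consistent with an effect of damming, although one river of each kind cannot isolate dams as the cause.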